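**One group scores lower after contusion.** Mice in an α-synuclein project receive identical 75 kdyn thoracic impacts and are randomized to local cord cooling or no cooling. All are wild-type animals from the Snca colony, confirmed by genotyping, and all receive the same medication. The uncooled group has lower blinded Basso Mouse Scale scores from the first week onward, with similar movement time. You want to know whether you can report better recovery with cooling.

Yes, provided the usual repeated-measures comparison supports it. Low scores can mislead when one group has altered dopamine signalling. Constitutive Snca knockouts may step poorly despite better axon sparing, probably because surviving circuits lack drive. That situation calls for scoring both genotypes before and 15 minutes after a D1/D5 agonist.

Here, every mouse is wild-type and medication is matched, so neither group carries that weakness and no agonist test is needed. Compare the drug-free curves, report the difference with its confidence interval, and assess tissue protection by histology as usual.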